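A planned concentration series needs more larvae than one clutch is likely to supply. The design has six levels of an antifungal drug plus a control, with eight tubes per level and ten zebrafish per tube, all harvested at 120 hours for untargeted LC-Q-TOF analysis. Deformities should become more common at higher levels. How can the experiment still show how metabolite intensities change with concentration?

**Cause.** The shortage comes from assuming that each tube needs ten animals. At this age, a sensitive Q-TOF can return a similar number of accepted features from just one.

Breeding more fish would fill the tubes but leave a worse problem. Severely deformed larvae are metabolically unlike their neighbors. A pooled curve could therefore climb because every larva changes or because deformed larvae become more frequent, and you could not tell which.

**Check.** Equal coverage is not found in every lab. Use a preliminary clutch to make about five one-larva and five ten-larva extracts. Inject them repeatedly, with blanks and dilutions of each kind, and compare the surviving features, their precision and your priority metabolites.

**Fix.** House embryos individually and record deformities, hatching and survival. If one-larva extracts are inadequate, reduce the pools to the smallest size that works and group them by phenotype. If they are adequate, use eight scored individuals per level, which takes 56 survivors instead of 560, and label every point on the concentration curve with its phenotype.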